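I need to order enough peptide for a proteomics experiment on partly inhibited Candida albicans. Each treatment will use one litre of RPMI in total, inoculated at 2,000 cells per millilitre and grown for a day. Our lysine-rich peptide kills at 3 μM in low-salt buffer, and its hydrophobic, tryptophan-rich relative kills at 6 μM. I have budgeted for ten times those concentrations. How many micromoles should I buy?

Budget separately, because related peptides can need very different corrections. If the tryptophan-rich relative tolerates salt, sparse cells and long exposure may let 6 μM stop growth entirely. Provisionally allow one quarter to one half of that concentration, or 1.5 to 3 μmol for your litre. The other peptide, if salt-sensitive, may need 8 to 15 times its buffer value, or 24 to 45 μmol. These guesses have little evidence behind them. Before ordering in bulk, titrate both under your culture conditions and use one quarter to one half of each concentration giving 90% inhibition.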